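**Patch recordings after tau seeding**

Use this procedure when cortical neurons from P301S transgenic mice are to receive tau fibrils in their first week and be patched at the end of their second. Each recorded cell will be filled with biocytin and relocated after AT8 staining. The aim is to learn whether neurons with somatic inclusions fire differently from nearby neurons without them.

1. Include unseeded P301S cultures, since neighbours may be affected. Detergent extraction hides their diffuse and punctate AT8, whose harmfulness is unsettled.
2. Results differ between labs, so pilot replicate seeded and unseeded coverslips, with and without extraction. Confirm inclusions, then measure inclusion-negative cells blind.
3. If seeding raises their unextracted AT8 beyond replicate scatter, classify without extraction. Otherwise, score only inclusions, using MC1, pFTAA or extraction.
4. Accept neighbours as controls only if staining and firing match unseeded neurons, since affected controls can mask differences. Failing that, use the unseeded cultures.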